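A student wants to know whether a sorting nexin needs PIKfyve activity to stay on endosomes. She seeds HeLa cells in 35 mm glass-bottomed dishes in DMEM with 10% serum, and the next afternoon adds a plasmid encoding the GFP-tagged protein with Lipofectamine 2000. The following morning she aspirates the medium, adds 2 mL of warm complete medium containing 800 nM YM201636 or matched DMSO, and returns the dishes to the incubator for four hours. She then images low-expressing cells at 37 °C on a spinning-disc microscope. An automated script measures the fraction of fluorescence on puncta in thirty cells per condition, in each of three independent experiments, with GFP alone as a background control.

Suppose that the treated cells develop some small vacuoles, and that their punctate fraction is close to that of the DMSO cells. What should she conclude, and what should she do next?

An unchanged punctate fraction is informative only to the extent that PIKfyve was inhibited. Vacuoles, if absent from the DMSO dishes, argue against an inactive compound, and 800 nM is a conventional dose. However, four hours of strong inhibition would usually produce conspicuous vacuoles in most cells. Some small ones could reflect partial inhibition, perhaps from a weakened stock or binding to serum, leaving enough PI(3,5)P2 or PI5P to retain the protein. This is uncertain, since vacuole size varies between HeLa stocks and is only a rough guide to lipid levels.

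Other explanations are less persuasive. Overexpression could mask a lipid requirement, but she selects dim cells. Dilution or poor mixing is unlikely because she replaces the medium completely, and reversal during imaging should not occur while the drug remains in the dish. Swollen endosomes could confuse a spot detector, although small vacuoles are unlikely to cancel a substantial loss of binding. True independence also remains quite plausible, because many sorting nexins bind PI3P, which persists when PIKfyve is blocked.

For now, she should conclude that the protein stays punctate under a treatment that may only partly inhibit PIKfyve. She should repeat the same experiment with 100 nM apilimod, a more potent and chemically distinct inhibitor, confirming prominent vacuolation in the cells she scores. Release into the cytosol would indicate that the first treatment was insufficient. If the protein remains on puncta or vacuole rims, she can reasonably report that its endosomal retention does not detectably require PIKfyve activity over four hours.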